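Adding an inhibitor to cultured mouse blood stem cells is meant to reveal whether they need the signal it blocks. Drugs that lower interferon signalling curb expansion in polyvinyl alcohol medium, yet seem inert in albumin medium. Inflammatory cytokines there possibly substitute for the signal, although albumin may simply bind the drugs.

Protease inhibitors can mislead too. On endothelial cells in serum, two enzymes clip the protein annexin A2 to nearly the same size, so blocking either leaves a similar band. In both cases, an unchanged endpoint need not mean that nothing was lost.

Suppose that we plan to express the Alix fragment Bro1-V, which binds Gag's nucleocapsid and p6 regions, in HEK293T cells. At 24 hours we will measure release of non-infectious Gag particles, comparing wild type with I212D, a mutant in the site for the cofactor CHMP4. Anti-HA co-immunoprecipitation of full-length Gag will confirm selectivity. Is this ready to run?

The control has one endpoint and two ways of reaching it, and whichever survives can conceal the other's failure. Gag on the beads corresponds to the clipped band, and the two contacts to the two enzymes. The mutant will look more selective than it is, and CHMP4 will get all the credit.

The plan needs more lanes. I212D still binds full-length Gag through p6, but shows no detectable binding to Gag lacking p6. Test both Bro1-V proteins against full-length Gag, Gag without p6 and Gag without nucleocapsid. When inhibition disappears along with both CHMP4 binding and the nucleocapsid contact, report that either or both may be required.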